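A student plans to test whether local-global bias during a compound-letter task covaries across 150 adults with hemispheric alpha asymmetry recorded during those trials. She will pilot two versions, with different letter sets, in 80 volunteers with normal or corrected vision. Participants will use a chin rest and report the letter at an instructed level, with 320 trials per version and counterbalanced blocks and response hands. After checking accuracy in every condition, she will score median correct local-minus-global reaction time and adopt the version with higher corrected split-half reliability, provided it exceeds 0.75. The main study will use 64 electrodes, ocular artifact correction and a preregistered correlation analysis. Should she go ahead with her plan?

Subtracting global from local reaction time removes much of what is stable about a person, including general speed, while retaining noise from both conditions. A strong average effect can therefore leave little dependable variation to correlate with anything. That would be my main worry, but she is testing the reliability of the difference score itself and requiring more than 0.75 before committing. With roughly 160 trials per level before errors, that is a reasonable test.

Choosing the better of two versions will slightly flatter its reliability, although with only two candidates and 80 volunteers I expect little inflation. Split-half reliability also says little about stability across days, but her question concerns behaviour and EEG during the same trials, so consistency within a session is what she needs.

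Keeping only correct responses could hide a speed-accuracy trade-off or discard many difficult trials. Her accuracy check in every condition should reveal that, and medians limit the influence of lapses. The chin rest holds visual angle steady, while counterbalancing keeps practice and hand-related motor activity from consistently favouring one level or hemisphere.

On the EEG side, eye movements could contaminate asymmetry, but ocular correction addresses that, and 64 electrodes give adequate coverage of both hemispheres. Noise in alpha asymmetry could still weaken the association, though averaging hundreds of trials should give a reasonably stable estimate. A sample of 150 has good power for an observed correlation of roughly 0.23, so a null result would leave smaller associations open.

I think she should go ahead as planned. I am fairly confident that the largest risk, an unreliable bias score, would be caught by her pilot, and none of the remaining risks justifies changing the design.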